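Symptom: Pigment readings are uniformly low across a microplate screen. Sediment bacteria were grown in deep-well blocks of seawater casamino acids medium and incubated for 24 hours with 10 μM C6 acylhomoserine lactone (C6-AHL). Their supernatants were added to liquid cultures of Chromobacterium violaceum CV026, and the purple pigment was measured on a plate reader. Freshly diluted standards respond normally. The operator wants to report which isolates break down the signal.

Reporting every low well as a degrader would credit the bacteria with something the medium can do alone. Seawater-based casamino acids and R2A media can abolish the CV026 response with no cells present. A plate reader depends on that response just as an agar assay does, and fresh standards miss the problem.

To fix it, take the cells out of their medium before they meet the AHL.

1. Incubate 10 μM C6-AHL in cell-free phosphate-buffered saline (PBS) for the full assay time and confirm strong pigment induction in your plate format. Test sterile medium alongside to see whether it explains the original readings.
2. Grow the isolates in their usual medium until turbid.
3. Pellet 0.5 mL of each, for example in tubes at 7,000 × g for 5 minutes. Remove all the medium and wash once with PBS.
4. Resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL.
5. Shake at 30°C and about 150 rpm overnight, up to 24 hours. Include cell-free PBS with and without AHL in every block.
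6. Verify that the final pH is below 7.5, since alkalinity inactivates AHL.
7. Pellet again, add equal supernatant volumes to CV026, and measure pigment after 24 hours at 30°C. Score reductions only if the incubated AHL control is strongly purple.
8. Retest hits with cells killed at 100°C for 15 minutes. Persistent loss suggests adsorption or heat-stable activity.
9. Confirm by ethyl acetate extraction and liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

Simply buffering the medium may fail, because it is unsettled whether the effect comes from alkalinity or interference with the reporter. Negatives in PBS also need caution, as pelleting discards secreted enzymes and the buffer may stress salt-dependent isolates. Any saltier replacement must pass step 1.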